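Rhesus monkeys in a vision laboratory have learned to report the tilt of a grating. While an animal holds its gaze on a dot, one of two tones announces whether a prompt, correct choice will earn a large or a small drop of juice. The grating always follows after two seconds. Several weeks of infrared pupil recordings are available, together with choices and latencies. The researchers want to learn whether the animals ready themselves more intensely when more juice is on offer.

The appropriate measure follows from how the signal builds.

1. Describe the trace. If an animal mobilises just before the grating is due, its lagging pupil produces a late ramp. During that ramp, p(t) = B + D + k(t − s) + noise. Here B is the level before the tone, D is accumulated drift plus residual tone response, treated as locally constant, s is the ramp's start, and k is the dilation rate.

2. Work out the conventional score. Averaging over the ramp's first L seconds and subtracting B leaves D + kL/2. For L = 0.7, a rate difference yields only half the size gap reached at grating onset, which is itself small. All the variability in D remains, so a real juice effect can disappear.

3. Eliminate the offset. Subtracting the window's own mean gives p − mean p = k(t − mean t) + noise. Both B and D cancel.

4. Solve for the rate. Minimise Σ[(p − mean p) − k(t − mean t)]² by setting its derivative with respect to k to zero. This gives k = Σ(t − mean t)(p − mean p) / Σ(t − mean t)².

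5. Place the window. In humans, cognitive responses to a target take roughly 400 ms to reach the pupil, so about −700 to +300 ms around onset mainly captures preparation. Finish near +200 ms if a light reflex is possible. These timings are tentative even for people, and monkey pupils may react sooner. With both juice conditions pooled, fix the start at the final upturn and the end before any grating response.

6. Estimate and compare. Clean out blinks, express time in seconds, and calculate k for each animal's condition averages in each session. Higher values before large drops suggest greater preparation.

7. Test the assumptions. The ramp should be approximately linear, and the effect should keep its direction when the edges move slightly. Shorter latencies with steeper ramps support an effort reading without excluding arousal. Report mean size too, since simple tasks can show early size differences.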